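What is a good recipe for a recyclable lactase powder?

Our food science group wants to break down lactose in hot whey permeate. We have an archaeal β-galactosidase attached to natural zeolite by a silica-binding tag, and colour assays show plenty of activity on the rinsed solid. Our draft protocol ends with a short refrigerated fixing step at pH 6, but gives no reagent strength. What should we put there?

Write in 10% glutaraldehyde as the final concentration. That sounds harsh, but with a sturdy enzyme and a quick, chilled reaction, using too little is the greater danger. Natural zeolite provides no amines, leaving the enzyme molecules to anchor one another. At the usual 0.5%, be prepared for about half your lactase to remain detachable.

For 5 mg of powder bearing about 20 µg of protein, add 60 µL of 50 mM phosphate, pH 6, and 40 µL of 25% stock. Tumble for 90 minutes at 4 °C, then rinse in three 500 µL portions of buffer.

To see whether it worked, give a sample three five-minute treatments with 1 M betaine, pH 6, at room temperature. Unfixed powder should lose its enzyme to the liquid, and fixed powder should not. Assay the input and solids too, so you can tell escape from inactivation. Then compare both powders over repeated batches of permeate, since clumping could slow lactose access.

This strength has been explored for very few enzymes. If a lower one passes the same checks with yours, use it.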